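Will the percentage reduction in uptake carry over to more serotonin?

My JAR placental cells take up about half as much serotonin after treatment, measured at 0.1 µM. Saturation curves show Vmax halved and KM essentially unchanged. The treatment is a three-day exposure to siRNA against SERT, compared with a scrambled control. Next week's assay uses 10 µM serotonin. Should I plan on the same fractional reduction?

Best answer: Yes, plan on about half. A lower Vmax with a similar KM needs extra scrutiny when a reversible drug binds the transporter, because serotonin can enrich an inward-facing conformation that the drug prefers and thereby increase its potency.

Your treatment is siRNA, which reduces how much SERT gets made. There is no bound inhibitor whose effect could depend on conformation, and the remaining transporters should cycle normally. The standard reading therefore holds: fewer carriers give proportionally less transport at every substrate concentration. Measure initial rates and subtract nonspecific uptake as usual.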